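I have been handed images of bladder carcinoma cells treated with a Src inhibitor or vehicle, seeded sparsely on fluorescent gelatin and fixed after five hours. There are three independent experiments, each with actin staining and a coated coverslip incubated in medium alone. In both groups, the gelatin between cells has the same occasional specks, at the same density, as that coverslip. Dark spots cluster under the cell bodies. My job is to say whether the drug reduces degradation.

I should use the ordinary under-cell measurements here.

I would need more if the open gelatin were being digested. Cells can release protease, including on vesicles, and the resulting distant damage can respond to a treatment far more strongly than damage under the cell. In that situation I would count distant spots separately, divide them by cell-free area, and track cells on the gelatin to see whether they were simply leaving footprints.

But the open gelatin in both groups matches the coverslip that never had cells on it. Those specks are background, so there is no detectable distant activity to miss, and nothing for a migration movie to explain.

I will code the filenames, threshold the actin, fill holes in the masks and count the dark spots within them. For each experiment I will calculate the percentage of cells with underlying spots and the number of underlying spots per degrading cell. Then I will compare drug with vehicle, treating the three experiments as my replicates. That answers the question for this five-hour incubation.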